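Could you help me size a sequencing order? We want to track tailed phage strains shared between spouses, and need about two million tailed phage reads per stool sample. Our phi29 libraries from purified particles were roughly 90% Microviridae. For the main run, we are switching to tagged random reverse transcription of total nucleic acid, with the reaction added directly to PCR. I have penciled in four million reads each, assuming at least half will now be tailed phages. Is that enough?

It is probably far too little. Your new protocol, SISPA, recovers single-stranded DNA without a separate second-strand reaction, so Microviridae may remain just as dominant. The likely reason is that reverse transcriptase copies their genomes and residual tagged primer completes the products during PCR.

1. Budget for an unchanged or somewhat higher share. Total reads equal the required reads divided by the target fraction. At 90% Microviridae, you need at least 2 million / 0.10, or 20 million. At 95%, you need at least 40 million. Other unwanted reads raise both figures.

2. Run a pilot before ordering, because the evidence is thin and other labs' results vary. Process several extracts both ways, compare within each person, and put the measured tailed phage fraction into the formula.

3. Inspect the assemblies too. Phi29 may give longer contigs and more complete genomes, which matters for strain tracking.

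4. If that depth is unaffordable and you have enough DNA, consider standard unamplified libraries. They underrepresent single-stranded DNA, which suits your goal but rules out estimating Microviridae abundance.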